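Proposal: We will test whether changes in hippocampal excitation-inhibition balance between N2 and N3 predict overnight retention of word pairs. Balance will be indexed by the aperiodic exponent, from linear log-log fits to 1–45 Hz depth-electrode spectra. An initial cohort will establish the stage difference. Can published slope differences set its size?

Review: Those effect sizes inherit an untested model structure, and a fit credits omitted influences to the terms it has. Models of choice that overlook long-running habits, for instance, misread repetition as avoidance of uncertainty.

Here the omission is the spectrum's knee, which drops in N3 and steepens the line. You would recruit enough patients to detect that drop, then call it altered inhibition.

Once a knee is fitted, expect almost the same exponent in N2, N3 and REM. Fit log10 P = b − log10(k + f^χ) and power the cohort on knee frequency, k^(1/χ). For your contrast, d is roughly 2, against 0.1 for χ. These are exploratory, region-level figures, so assume less for patients, and size the memory test separately.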